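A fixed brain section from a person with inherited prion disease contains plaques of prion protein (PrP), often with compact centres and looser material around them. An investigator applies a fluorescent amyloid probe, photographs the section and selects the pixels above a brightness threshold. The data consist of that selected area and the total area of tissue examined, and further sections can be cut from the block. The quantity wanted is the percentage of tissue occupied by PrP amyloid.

Let T be the sampled tissue area, C the area of PrP amyloid cores and R the area of other material that could take up dye. If the probe detects a fraction p of C and a fraction q of R, then:

Apparent load = 100 × (pC + qR) / T.

The desired load is 100 × C / T. Thresholding is therefore trustworthy only when p is near one and qR is negligible.

Being amyloid does not guarantee a high p. The oligothiophenes pFTAA and HS-84 label neocortical plaques in A117V Gerstmann–Sträussler–Scheinker disease, yet in F198S cerebellum p can approach zero. There they light a rim that is probably amyloid-β (Aβ). The expression becomes 100 × qR / T, from which C has vanished. It can fall above or below the truth. Excluding tau removes one contributor to R, but neither removes the rim nor raises p.

The procedure follows from these terms.

1. To find C independently, stain adjacent sections with thioflavin S and a mid-region PrP antibody, and mark cores positive for both. Terminal antibodies miss them.
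2. To assess p, apply the candidate probe to another adjacent section and inspect those cores. Omit formic acid from dye sections and include known positive tissue, so that darkness is interpretable.
3. To assess R, immunostain for Aβ in each individual, score rims apart from cores, and double label fluorescent rims.
4. Accept the probe only if it recovers the cores. For F198S, start with thioflavin S. It also detects Aβ, so exclude rims using both immunostains.
5. Compute 100 × confirmed core area / T. Report total PrP-positive area separately, since it adds diffuse nonamyloid protein to C.

The underlying observations are sparse and qualitative, and a difference in filament fold is only a proposed explanation. Repeat these checks for every variant, region, dye and preparation.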